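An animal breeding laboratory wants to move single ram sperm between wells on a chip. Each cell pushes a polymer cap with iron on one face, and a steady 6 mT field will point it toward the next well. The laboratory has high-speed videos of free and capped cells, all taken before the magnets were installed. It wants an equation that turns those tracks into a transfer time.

A sperm's path speed is its beat frequency multiplied by the distance it gains per beat: v = f × d. Dividing the guided case by the unguided one gives

v_on/v_off = (f_on/f_off) × (d_on/d_off).

If the tail were a fixed motor, both ratios would be near one, because merely removing sideways wobble saves only a few percent. However, a flagellum responds to constraints on the head. An aligning field resists yaw, which probably reshapes the wave. For capped bull sperm at 5–10 mT, expect a frequency ratio near one but a distance ratio near 1.6. Hence v_on ≈ 1.6 × v_off, and a straight route of length L takes roughly L/(1.6 × v_off).

That coefficient is empirical and thinly supported, so ram cells need their own. Take three-second clips at 500 frames per second, at zero and 6 mT. Obtain v from positions smoothed over 0.1 seconds, f from tail curvature, and d by division. Confirm that any gain reverses and that empty caps stay put. Finally, since tracks may spiral, divide L by the measured rate of advance toward the well.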